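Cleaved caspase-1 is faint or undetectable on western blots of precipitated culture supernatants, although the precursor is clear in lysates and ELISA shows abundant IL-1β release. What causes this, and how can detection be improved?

The likeliest cause is loss of the cleaved fragments during precipitation or transfer. The p20 and p10 subunits are small and scarce, and an ELISA is far more sensitive than a blot. The other main possibilities are an antibody that recognizes the fragments poorly and serum protein overloading the lane.

Start with a more concentrated, cleaner sample. Prime 1 to 2 million macrophages per well of a six-well plate, then stimulate in 0.6 to 1 mL of serum-free Opti-MEM. Clear the supernatant, add one volume of methanol and a quarter volume of chloroform, vortex and spin. Remove the upper phase without disturbing the protein at the interface, add methanol and spin again. Dry only briefly, because overdried pellets dissolve poorly, then boil in 25 to 30 µL of sample buffer and load it all. TCA with deoxycholate also works, provided the acid is washed out with cold acetone.

Run a 15% or gradient gel and transfer to 0.2 µm PVDF in 20% methanol, at about 100 V for 45 minutes in a cold tank. Incubate overnight at 4°C with an antibody validated for the cleaved subunit in your species, such as Casper-1 for mouse p20 or Bally-1 for human p20. A clear precursor band does not establish this, since antibodies against the CARD miss both fragments.

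To locate the problem, run LPS-primed cells treated with 10 µM nigericin for 45 to 60 minutes, with a second membrane behind the first. Signal on the second membrane means overtransfer, while a heavy albumin band on Ponceau means serum carryover. If only this control gives a band, your own stimulus probably generates little cleaved caspase-1. In that case, blot for 17 kDa IL-1β, because ELISAs can also detect precursor released by dying cells.

If recovery stays poor, skip precipitation by lysing cells directly in a small volume of their medium with concentrated sample buffer. Alternatively, use Caspase-Glo 1 with its YVAD inhibitor control.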